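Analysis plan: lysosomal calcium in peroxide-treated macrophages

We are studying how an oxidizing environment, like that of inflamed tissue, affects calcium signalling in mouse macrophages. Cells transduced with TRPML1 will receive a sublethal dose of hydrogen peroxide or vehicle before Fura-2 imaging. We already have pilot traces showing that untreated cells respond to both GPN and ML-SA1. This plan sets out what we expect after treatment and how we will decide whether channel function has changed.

We will allow for the two responses to move in opposite directions. GPN approximates stored Ca²⁺, whereas the ML-SA1 peak depends on how far release outpaces clearance. Release scales roughly as channel number × open probability × driving force. Sustained oxidation raises TRPML1 open probability, which can drain part of the store and still enlarge the agonist peak, even in transduced cells. Predicting that peak from store content alone could therefore give the wrong sign.

1. We will titrate ML-SA1 to a submaximal dose, then apply it and GPN to separate sister coverslips in Ca²⁺-free solution containing 1 mM EGTA.
2. We will subtract baselines and calculate treated peak ÷ vehicle peak for each probe.
3. We will interpret the ratios as a pair. GPN below one with ML-SA1 above one will suggest a sensitized, tonically leaking channel. Two low ratios will suggest depletion, with sensitization still possible. A low ML-SA1 ratio alone will suggest inhibition or channel loss.
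4. We will confirm by whole-endolysosome patch clamp, which fixes luminal composition. Sensitization should increase basal current in transduced cells and agonist-evoked current in untransduced cells.
5. We will test ROS dependence with 5 mM N-acetylcysteine and, separately, oxidant-insensitive zebrafish TRPML1.1. Each should largely prevent the basal current increase. Blocking oxidant-activated channels may take more inhibitor than usual, such as 50 μM ML-SI3.
6. We will check acute treatment effects and lysosomal pH, bearing in mind that LysoTracker can miss modest shifts.

We will report leak as an inference, because luminal Ca²⁺ is not measured and GPN can also mobilize ER Ca²⁺. The ROS controls are established for currents, so their effect on Fura-2 peaks needs checking here. Saturating agonist or nearly empty stores could hide enhancement, and we assume no particular effect size in macrophages.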